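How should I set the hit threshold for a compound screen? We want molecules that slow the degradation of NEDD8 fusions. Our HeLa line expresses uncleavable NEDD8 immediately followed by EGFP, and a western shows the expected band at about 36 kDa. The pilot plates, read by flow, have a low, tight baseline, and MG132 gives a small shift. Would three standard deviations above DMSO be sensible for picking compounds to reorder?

Fix the construct before choosing a cutoff. With NEDD8 butted against its N-terminus, EGFP gives very little light in mammalian cells. Real stabilizers could raise the protein substantially and still score as inactive. Your band proves that the fusion is intact, but says nothing about whether it glows.

Reclone with an eight-residue linker between the domains, which can recover the signal without making the protein stable. Make two versions if you can, since the fix has only narrow support and may behave differently in HeLa.

To qualify them, incubate cells with or without the ubiquitin E1 inhibitor MLN7243 (10 µM, two to three hours). Use half of each sample for flow and half for an unsaturated GFP western. The increase in mean fluorescence divided by the increase in band intensity is your brightness. Include a proven destabilized GFP on that western, and reject any version that is severalfold dimmer. Check that the winner still disappears quickly in a cycloheximide chase.

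Then repeat the pilot and set your threshold. Follow up important negatives by western, especially suspected autophagy inhibitors, whose detection by flow remains unproven even with the linker.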